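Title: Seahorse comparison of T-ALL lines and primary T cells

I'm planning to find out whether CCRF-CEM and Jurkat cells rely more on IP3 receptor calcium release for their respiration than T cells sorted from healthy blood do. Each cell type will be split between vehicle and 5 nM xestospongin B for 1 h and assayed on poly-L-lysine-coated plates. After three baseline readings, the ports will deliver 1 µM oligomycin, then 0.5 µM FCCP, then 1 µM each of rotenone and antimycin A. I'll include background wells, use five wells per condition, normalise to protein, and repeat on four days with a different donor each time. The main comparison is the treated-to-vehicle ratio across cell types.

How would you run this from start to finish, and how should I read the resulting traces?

Xestospongin B inhibits IP3 receptors at micromolar concentrations, so 5 nM is roughly a thousandfold too low. Expect overlapping traces and ratios near 1 in every cell type, revealing nothing about dependence. Check whether you meant 5 µM.

First confirm that about 5 µM for an hour suppresses agonist-evoked calcium release in each cell type, and titrate cell density and FCCP. Then attach cells, treat, equilibrate without CO2 and run your injections, keeping inhibitor present. Subtract rotenone/antimycin respiration and normalise to protein. Baseline gives basal respiration, the oligomycin drop ATP-linked respiration, and the FCCP peak maximal capacity. Compare ratios using days as replicates. Lower leukaemic ratios would then support greater dependence.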